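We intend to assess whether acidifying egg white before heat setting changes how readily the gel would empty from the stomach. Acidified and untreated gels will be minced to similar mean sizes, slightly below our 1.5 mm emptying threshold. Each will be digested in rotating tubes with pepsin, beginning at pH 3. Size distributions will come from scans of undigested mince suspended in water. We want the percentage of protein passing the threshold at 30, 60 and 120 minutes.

Pour duplicate digests of each gel through a 1.5 mm sieve at every sampling time, and measure the nitrogen that comes through. This will be the primary outcome. Every sieve will receive the same small water rinse, and aliquots will be weighed promptly because evaporation slightly inflates the result. We will calculate:

Passage (%) = 100 × (filtrate nitrogen − nitrogen in an enzyme and fluid blank) / fresh mince nitrogen.

Scans alone are insufficient because matching mean sizes don't guarantee matching passage. In tumbled digests, whey gel set at pH 3 leaves about a fifth of its nitrogen behind from 30 to 90 minutes, while similarly sized pH 5 mince all passes. The gap closes by two hours, so an endpoint check would miss it. Whether egg white behaves this way is unknown, and our earlier samples will test that.

For each gel and time, we will set measured passage beside the scan prediction. Where they agree, scans will suffice for those conditions. Where they differ, the sieve value will be reported, along with the mixing and pH regime.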